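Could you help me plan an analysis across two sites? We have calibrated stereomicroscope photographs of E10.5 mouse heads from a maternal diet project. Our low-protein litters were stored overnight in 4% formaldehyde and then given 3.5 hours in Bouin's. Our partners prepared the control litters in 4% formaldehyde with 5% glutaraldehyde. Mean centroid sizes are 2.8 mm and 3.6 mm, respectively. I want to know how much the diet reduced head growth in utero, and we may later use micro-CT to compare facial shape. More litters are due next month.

Your fixatives could account for the entire gap. The Bouin's schedule can shrink these heads by 26–27% in linear size, whereas formaldehyde–glutaraldehyde mixtures take only about 2–8%. A blanket 10–20% allowance would undercorrect one group and overcorrect the other.

Start by dividing each mean by its expected fraction retained. The low-protein value is 2.8 / 0.735, and the unscanned control value is 3.6 / 0.95. Both come to about 3.8 mm. That does not rule out a diet effect, because these factors have limited support and results vary between labs. Use next month's litters to check them.

1. Divide every litter, on both diets, between the two fixatives so that diet and preparation are no longer confounded. Count tail somites to stage each embryo.
2. Photograph each embryo fresh and again after fixation, always submerged and resting the same way. Take a third photograph after any scan.
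3. Place the same landmarks on every image. Calculate centroid size as the square root of the summed squared distances from the landmarks to their centroid.
4. For each fixative, divide mean centroid size at each step by the fresh mean. Divide your existing measurements by the matching fraction, without taking a cube root.
5. Superimpose the landmarks, regress out somite stage, and calculate each embryo's Procrustes distance from its own fresh configuration. This measures distortion, which rescaling cannot undo.
6. Reposition and remeasure about ten embryos on separate days to confirm that processing effects exceed measurement error. Watch for fixed embryos settling at a new angle, which mimics shape change.
7. Compare the diets at matched stages, reporting measured sizes, factors, and rounded fresh estimates together.

For the later micro-CT work, start with your partners' mixture and an hour in iodinated contrast agent. Dropping to 1% glutaraldehyde preserves size slightly better, but those heads can distort badly when scanned in air.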